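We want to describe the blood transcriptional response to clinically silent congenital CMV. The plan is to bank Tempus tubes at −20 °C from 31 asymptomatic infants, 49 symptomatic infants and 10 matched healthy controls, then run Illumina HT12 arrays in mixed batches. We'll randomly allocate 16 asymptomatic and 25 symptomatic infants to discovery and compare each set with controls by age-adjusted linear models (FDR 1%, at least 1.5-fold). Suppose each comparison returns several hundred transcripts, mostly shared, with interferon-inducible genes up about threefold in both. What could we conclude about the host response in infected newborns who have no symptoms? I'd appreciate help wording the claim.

Let's follow the blood first. Tempus reagent lyses cells and inactivates RNases immediately, so cells cannot mount an interferon response in the tube, and −20 °C is an accepted storage condition. Lysis also releases abundant globin RNA, which can obscure weak array signals. That may shorten our lists, but with common handling and mixed batches it won't manufacture a coordinated threefold interferon rise.

Could we have drawn unrepresentative infants? We are randomly taking about half of each group. For four unusual infants among 16 to create a threefold geometric mean increase, each would need roughly an eightyfold rise, and the resulting variance would work against passing 1% FDR. Seeing the same programme in 25 other infected infants makes a lucky draw less plausible still, and we have 15 asymptomatic infants left for confirmation.

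Both comparisons do share ten controls, so quirks in those controls could inflate the overlap. That matters for borderline transcripts, but healthy controls are unlikely to sit threefold below normal across a whole antiviral pathway.

So we can conclude that clinically silent infection produces a clear systemic response. We could write: “Infants with asymptomatic congenital CMV infection showed a marked whole-blood transcriptional response relative to healthy controls, including approximately threefold higher expression of interferon-inducible genes. This signature substantially overlapped that of symptomatic infants, indicating that the antiviral host response is present even without clinical signs.” That wording describes the groups without claiming that they are identical or that the signature predicts outcome.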